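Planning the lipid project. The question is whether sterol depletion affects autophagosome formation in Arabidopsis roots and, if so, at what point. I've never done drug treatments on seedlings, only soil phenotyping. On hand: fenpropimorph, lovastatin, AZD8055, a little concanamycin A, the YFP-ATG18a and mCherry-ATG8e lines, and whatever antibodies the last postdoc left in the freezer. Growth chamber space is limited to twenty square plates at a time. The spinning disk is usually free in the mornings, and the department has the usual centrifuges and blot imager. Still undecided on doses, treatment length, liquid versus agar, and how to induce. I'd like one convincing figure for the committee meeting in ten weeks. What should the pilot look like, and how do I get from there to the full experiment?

I'd deplete sterols on agar, induce with AZD8055 in liquid, and count both markers. Grow seedlings vertically on half-strength MS for five days, on nylon mesh for gentle transfers.

1. In weeks 1 and 2, establish induction with 1 µM AZD8055 in multiwell plates, imaging at 30, 60 and 120 minutes. Stagger treatments and stick to elongation-zone epidermis. Check antibodies now.
2. In weeks 3 and 4, try fenpropimorph (10, 30 and 100 µM) and lovastatin (0.1, 0.3 and 1 µM) for 24 and 48 hours, with matched solvent. Choose the mildest treatment that slows growth without cell death by propidium iodide. Favor fenpropimorph, since lovastatin also affects other isoprenoids.
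3. In weeks 5 to 7, cross inhibitor with induction in three independent runs of ten roots per group. Both lines in duplicate need sixteen plates at most. Count blind.
4. In week 8, test vacuolar delivery with 1 µM concanamycin A for six hours in small volumes. If the freezer yields anti-mCherry, add a cleavage blot.

That leaves two weeks for repeats and a figure combining images, counts and flux. Accumulating ATG18a with fewer autophagic bodies suggests stalled expansion or closure. Normal ATG18a with accumulating cytoplasmic ATG8e puncta points later.

Fewer puncta of both markers needn't mean impaired initiation, since membrane-bound protein can look diffuse. Before naming the step, pellet membranes from cleared lysates of identically treated roots (137,000 g, 20 minutes). Blot input, supernatant and pellet for YFP-ATG18a (anti-GFP), fraction markers and lipidated ATG8 (6 M urea gel, atg5 control). ATG18a leaving the pellet suggests failed recruitment, while retention with reduced lipidation suggests a subsequent block, though pelleting doesn't prove phagophore binding.

Freeze roots for sterol GC-MS, since fenpropimorph changes composition more than total amount.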